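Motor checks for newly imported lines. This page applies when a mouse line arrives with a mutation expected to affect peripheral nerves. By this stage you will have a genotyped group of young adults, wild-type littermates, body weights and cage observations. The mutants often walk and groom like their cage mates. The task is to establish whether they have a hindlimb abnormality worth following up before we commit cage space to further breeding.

Most people begin by lifting the mouse by its tail for half a minute. That suffices if it clasps immediately, but mild disease may take several minutes to show. Follow these steps before logging a negative.

1. Confirm that the animal protocol covers prolonged suspension, because it is stressful. End any session in which distress appears.
2. Record six uninterrupted minutes from a fixed support, with the underside in view. This step matters most, because affected mice can match controls for a minute or two and then narrow, while controls generally stay open.
3. Measure the angle between the hindlimbs at 1–2 and 4–5 minutes, since yes-or-no scoring can overlook partial closure. Work blind, with preset landmarks and frames, to limit bias.
4. Compare genotypes primarily on each animal's late average, because that is where a mild deficit is likelier to appear.
5. Graph every minute as well, because these windows have little validation across lines and ages.
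6. Follow up narrowing with rotarod and nerve conduction, because closure has causes other than neuropathy.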